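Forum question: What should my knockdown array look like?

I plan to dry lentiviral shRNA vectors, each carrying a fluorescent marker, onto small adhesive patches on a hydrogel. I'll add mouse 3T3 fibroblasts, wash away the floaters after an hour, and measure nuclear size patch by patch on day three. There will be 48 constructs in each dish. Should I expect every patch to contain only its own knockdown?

Best answer: Before committing your library, compare that wash with dishes that you never rinse. With HEK293 cells on lentivirus dried onto fibronectin islands on polyacrylamide, rinsing before seeding or after attachment increases cross-contamination. Even without rinsing, a few cells can express a neighbour's construct. The effect may not carry over to fibroblasts on your gel, so treat mixed patches as a risk to measure.

In one print run, make replicate dishes with two colours on adjacent patches and some patches without vector. For the unrinsed group, borrow the HEK293 procedure: seed directly, allow 30 minutes at room temperature, and incubate in the same medium. Rinse a second group before seeding, and give a third your planned wash.

After two to three days, measure the fractions of wrong-colour cells on printed patches and fluorescent cells on vector-free patches. Similar, low fractions mean rinsing is not a detectable problem. High fractions throughout suggest printing carry-over, vector release or relocating cells. Run the screen unrinsed unless a rinsed group comes out cleaner.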